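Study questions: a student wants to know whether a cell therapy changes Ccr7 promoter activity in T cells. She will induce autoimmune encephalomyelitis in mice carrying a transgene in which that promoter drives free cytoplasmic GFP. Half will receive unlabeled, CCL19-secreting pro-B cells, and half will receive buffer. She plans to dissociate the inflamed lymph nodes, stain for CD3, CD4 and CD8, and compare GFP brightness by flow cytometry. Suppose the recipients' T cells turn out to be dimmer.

Question 1. When does a dim CCR7 signal mislead in experiments of this kind?

It misleads when the signal comes from an antibody that has to reach the receptor. In inflamed mouse lymph nodes supplied with extra CCL19 by transferred cells, bound ligand masks CCR7 and T cells stain less for it. A brief acid wash largely removes the difference from controls. Results differ between labs, so people using a CCR7 antibody should check their own cells with paired washed and mock-washed aliquots before claiming a change in expression.

Question 2. Does that affect her measurement?

No. Her signal is GFP in the cytoplasm, made as a separate protein. CCL19 sitting on surface CCR7 cannot cover it, and internalization of the receptor does not remove or degrade it. Her gates do not depend on CCR7 either. If CCL19 signaling were to alter the promoter's activity, that would be a real effect of the kind she wants to measure.

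Question 3. How should she run and interpret the experiment?

She follows the ordinary procedure for a fluorescent reporter.

1. Collect the same nodes from every mouse, and make single-cell suspensions in cold buffer.
2. Block Fc receptors, and stain for CD3, CD4 and CD8 with a viability dye.
3. Set compensation with single-color controls, and use nontransgenic cells to establish background in the GFP channel.
4. Acquire both groups with the same settings, gating on live, single CD4+ and CD8+ T cells.
5. Calculate each subset's median GFP fluorescence for each mouse, and compare the groups with the mouse as the unit of replication.

If the recipients are consistently dimmer, she should report lower Ccr7 promoter reporter activity in their lymph node T cells.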